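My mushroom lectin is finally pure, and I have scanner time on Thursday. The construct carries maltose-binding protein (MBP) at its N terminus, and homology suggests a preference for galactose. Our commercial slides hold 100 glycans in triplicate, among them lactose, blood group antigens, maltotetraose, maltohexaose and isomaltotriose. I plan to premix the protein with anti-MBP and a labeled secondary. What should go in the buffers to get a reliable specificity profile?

Most people would add 10 mM maltose to occupy the tag. At roughly 10,000 times the Kd, that sounds sufficient, and it does remove most tag binding. However, your maltotetraose and maltohexaose spots could stay bright and suggest a second specificity, because MBP prefers them to maltose.

Order maltotriose instead. It binds MBP about six times more tightly.

On Thursday, dissolve it to **10 mM** in PBS (pH 7.4) containing 0.1% BSA, adding metals if the lectin needs them. Give your premix 15 minutes in this solution, then incubate it on the array. Follow with two washes containing 0.01% Tween-20 and a detergent-free third, **each with 1 mM maltotriose**. Spin and scan.

The evidence for this recipe is only qualitative, so include two wells of plain MBP, matched in molarity and detection. The one lacking maltotriose should show maltodextrin binding, and the one containing it should not. A real hit appears in all three replicates and is absent from the latter well. Leave glucose specificity undecided, since the competitor could suppress that as well.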